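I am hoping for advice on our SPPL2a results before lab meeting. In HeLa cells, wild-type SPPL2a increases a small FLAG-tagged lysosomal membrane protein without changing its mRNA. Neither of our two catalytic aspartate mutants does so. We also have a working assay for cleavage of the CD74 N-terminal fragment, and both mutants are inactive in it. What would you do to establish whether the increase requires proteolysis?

Add a PAL-motif mutant of SPPL2a, and measure target binding across the whole set. Your present mutants remove residues that could be needed both for cutting substrates and for protecting an intact partner. A PAL substitution can stop cutting while preserving those residues.

Use your CD74 assay to select a variant with no detectable activity, making sure it is normally expressed and still reaches lysosomes. Transfect it in parallel with vector, wild type and both aspartate mutants. From normalized FLAG signals, estimate R = (mutant − vector)/(wild type − vector) and its confidence interval. Then immunoprecipitate FLAG and divide the SPPL2a signal by the target recovered.

Protective binding is favored if the PAL variant gives R near one while the aspartate mutants bind poorly. Proteolysis is favored if all three bind but give R near zero. Loss of both properties in all three settles nothing.

The precedent is limited to SPPL2c and one partner, so SPPL2a may differ. Follow up with a turnover assay and the endogenous protein in knockout cells.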